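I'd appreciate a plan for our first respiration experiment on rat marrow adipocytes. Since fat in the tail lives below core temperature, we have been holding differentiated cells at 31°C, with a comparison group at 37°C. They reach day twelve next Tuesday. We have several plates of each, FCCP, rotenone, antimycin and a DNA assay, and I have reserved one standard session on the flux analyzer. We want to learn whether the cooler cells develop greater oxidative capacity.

Reserve a second session, so that you can measure both groups at 31°C and both at 37°C. A single standard run could give you a false negative. With mouse white adipocytes, the basal rise after cool adaptation survives either setting, whereas the gain in uncoupled respiration can drop out of sight at 37°C. That is not established for rat marrow cells, and this design will check it.

Put the groups side by side, rejoining cut plate halves if your format permits, and use fresh wells for each session. Hold them at the session temperature, without CO2, for roughly 90 minutes. Optimize FCCP in each combination, beginning at 1 µM. Your maximum is the FCCP peak minus the rotenone/antimycin rate, divided by well DNA.

Make the group comparison separately for each session, and include a culture temperature by assay temperature interaction in your analysis. If the cool-grown cells lead at 31°C, a tie at 37°C does not cancel that finding. Save material for mitochondrial-to-nuclear DNA ratios and respiratory subunit blots to corroborate it.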